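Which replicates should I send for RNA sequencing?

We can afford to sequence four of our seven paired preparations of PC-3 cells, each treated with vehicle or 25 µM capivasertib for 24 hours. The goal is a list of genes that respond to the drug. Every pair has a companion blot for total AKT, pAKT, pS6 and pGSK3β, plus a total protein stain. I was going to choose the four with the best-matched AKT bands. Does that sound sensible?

Choose at random among pairs with even total protein staining and reduced pS6 and pGSK3β, each normalized to the stain and compared with vehicle. Prolonged ATP-competitive inhibition can lower AKT protein, so picking matched AKT bands might select your weakest treatments and shorten your gene list. A pair should qualify whether its total AKT drops or holds.

Before sequencing, fix the required reductions using about three pilot experiments and your vehicle variability. Take the expected pAKT direction from those pilots as well, because the usual increase is not universal.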